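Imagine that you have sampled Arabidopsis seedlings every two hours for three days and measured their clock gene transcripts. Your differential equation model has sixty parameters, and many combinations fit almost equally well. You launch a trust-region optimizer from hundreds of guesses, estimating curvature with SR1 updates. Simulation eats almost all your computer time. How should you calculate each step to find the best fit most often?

Solving the step's subproblem exactly is tempting, but even with free algebra, that usually buys fewer successes per gradient evaluation. Your curvature is approximate, and exact steps probably chase its mistakes, including SR1's unhelpful negative curvature.

So minimize the quadratic model, within the radius, only over the plane spanned by the gradient and Newton direction. If the Hessian is indefinite, replace the Newton direction with the eigenvector of its most negative eigenvalue.

Labs disagree here, so try both from the same guesses. Compare how many runs reach the best fit, both outright and per gradient evaluation.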